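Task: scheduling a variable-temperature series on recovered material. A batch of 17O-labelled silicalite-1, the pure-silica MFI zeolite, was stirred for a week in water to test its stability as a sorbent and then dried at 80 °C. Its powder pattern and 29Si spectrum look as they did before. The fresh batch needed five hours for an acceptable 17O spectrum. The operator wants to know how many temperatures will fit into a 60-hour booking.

Likely fault: A schedule of twelve five-hour spectra assumes that the label survived. Liquid water exchanges oxygen with Si–O–Si bonds inside even hydrophobic, low-defect frameworks. The bonds re-form, so diffraction and 29Si NMR can look normal while 17O leaves.

Correction: If a fraction f has exchanged with ordinary water, the signal per milligram falls to about 1 − f. Signal-to-noise grows with the square root of the scan count, so multiply the time by 1/(1 − f)². For MFI stirred for a week, allow for losing about a third. Taking f = 0.35 gives 2.4 times the scans, or twelve hours per spectrum. Plan on five temperatures at most.

Check: This loss is inferred from limited evidence on label uptake, and batches may differ. Before fixing the schedule, compare the dry powder's short-flip-angle 17O intensity per milligram with a standard of known enrichment. Allow several percentage points of uncertainty.

Prevention: Run aqueous stability tests on unlabelled material, and keep the labelled batch dry.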